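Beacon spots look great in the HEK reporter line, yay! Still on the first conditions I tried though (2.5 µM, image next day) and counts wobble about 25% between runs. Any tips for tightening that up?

Nice! I'd standardize loading and image earlier first, then titrate, since 2.5 µM may be more than you need.

- Keep cell number, pulse settings and confluence (about 70%) constant, and use single-use beacon aliquots.
- Image at a fixed time between 30 minutes and 5 hours after loading. By the next day beacons can miss many transcripts, possibly because division dilutes the probe.
- Fix the illumination and z-stack settings, use one thresholding rule, and count at least 50 cells per run.
- Compare 0.25, 0.5, 1 and 2.5 µM, and pick the lowest at which detection plateaus, often around 0.4 to 0.8 µM.

Include coding-region FISH on loaded and mock-pulsed cells once, because micromolar doses of 2′-O-methyl beacon against a UTR array can raise mRNA and protein in some lines, and HEK may or may not be one. If loaded cells read higher, lower the dose and recheck. If FISH stays steady while beacon counts wobble between runs, look at delivery or spot detection.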